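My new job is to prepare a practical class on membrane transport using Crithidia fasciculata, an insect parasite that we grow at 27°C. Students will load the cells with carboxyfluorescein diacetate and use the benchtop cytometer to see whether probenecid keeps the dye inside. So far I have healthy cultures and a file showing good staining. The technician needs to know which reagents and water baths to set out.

I should pilot 37°C alongside 27°C before booking baths. In Trypanosoma cruzi, probenecid's effect can be nearly invisible at growth temperature yet clear when warmer, probably because uninhibited cells empty faster. I cannot assume Crithidia behaves likewise or tolerates the heat.

At both temperatures, I will titrate around 7.5 mM probenecid through 30 minutes of loading and 30 of efflux, then divide treated median fluorescence by matched vehicle fluorescence. Post-loading samples and a viability stain will expose uptake differences and damage. The class gets whichever temperature separates healthy cells best.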